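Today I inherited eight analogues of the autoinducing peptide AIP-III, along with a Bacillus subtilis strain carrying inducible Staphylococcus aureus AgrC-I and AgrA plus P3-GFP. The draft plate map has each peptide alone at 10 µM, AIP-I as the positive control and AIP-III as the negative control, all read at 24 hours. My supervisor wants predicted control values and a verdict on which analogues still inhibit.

That negative control needs changing. AIP-III inhibits group I natively, but in this host I should predict about 70% of the AIP-I response. Its analogues may light up too. I will keep it as a reference and add AIP-II, which should sit at or below vehicle.

I should also expect AIP-I to manage only about twice vehicle, since AgrA drives P3 without any peptide. I will compare uninduced, induced and AIP-I-saturated cells first. If background is high, I will check an AgrA-only strain and titrate the inducer, rechecking growth and inhibitor responses.

Using blank-corrected fluorescence per OD600, my score will be (sample − vehicle)/(AIP-I − vehicle), with negatives retained. A score of 0.6 could easily belong to a native inhibitor, so all eight also need wells containing AIP-I. Anything that raises signal alone but lowers it in competition is a partial agonist in this strain.

Titrations will give me the ranking. The verdict must wait for an S. aureus reporter, because both sign and magnitude can change with the host.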